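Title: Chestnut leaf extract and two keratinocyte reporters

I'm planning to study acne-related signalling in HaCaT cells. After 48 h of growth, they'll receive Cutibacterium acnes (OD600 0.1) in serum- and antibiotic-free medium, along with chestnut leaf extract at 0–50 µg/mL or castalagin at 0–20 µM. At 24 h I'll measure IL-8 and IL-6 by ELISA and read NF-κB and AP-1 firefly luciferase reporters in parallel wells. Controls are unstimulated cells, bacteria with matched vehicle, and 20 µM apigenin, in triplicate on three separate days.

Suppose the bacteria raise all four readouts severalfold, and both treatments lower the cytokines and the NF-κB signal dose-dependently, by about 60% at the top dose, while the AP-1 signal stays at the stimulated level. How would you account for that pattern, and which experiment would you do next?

Let's start with what else these treatments could do. Castalagin is an ellagitannin, and in serum-free medium there is little protein to buffer its binding to cells or any peroxide formed as it oxidizes. Could we simply be losing keratinocytes? We would need to lose about 60% of their output, and that should pull AP-1 luciferase down too. Stress could raise AP-1 in the survivors, but it would have to cancel the loss at every dose for both treatments, which is unlikely. The steady AP-1 signal also argues against direct inhibition of firefly luciferase, since both reporters use it.

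Next, we have tannin in contact with the bacteria, where it could slow growth or coat the ligands the cells recognize. A broadly weaker stimulus should also lower AP-1, unless that response saturates at a much lower bacterial dose. This remains possible, but it is the less likely reading.

Finally, tannin travels with the supernatant into the ELISA and could bind cytokines or antibodies. That might exaggerate the decrease, but it cannot explain a matching fall in an intracellular reporter. We can check it cheaply by spiking cytokine standards into treated medium.

So we would account for the pattern as preferential inhibition of NF-κB signalling, which lowers IL-8 and IL-6, while the MAP kinase route to AP-1 stays active and may support the remaining secretion. Castalagin is a plausible contributor to the extract's effect, depending on how much the extract contains.

Next we would follow IκBα degradation and p65 nuclear entry over roughly 15 to 120 minutes, stimulating with either C. acnes or TNF-α, with a viability readout alongside. Inhibition with both stimuli would point to the shared host pathway, while inhibition only with bacteria would point to recognition or its proximal signalling. Normal p65 entry would send us to DNA binding or transactivation.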